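Staining for Foxl2 and Sox9 is meant to count ovarian granulosa cells, which have the first protein and lack the second. In sex-reversing fetal mouse gonads, however, an expanded population of supporting-like cells passes the same test, and the count is inflated.

An antibody against Ly6G is meant to remove neutrophils. In allergic lungs, many eosinophils carry Ly6G too and can disappear, probably by direct depletion, so neutrophils get credit for their work. Both rules have been carried into settings where other cells satisfy them.

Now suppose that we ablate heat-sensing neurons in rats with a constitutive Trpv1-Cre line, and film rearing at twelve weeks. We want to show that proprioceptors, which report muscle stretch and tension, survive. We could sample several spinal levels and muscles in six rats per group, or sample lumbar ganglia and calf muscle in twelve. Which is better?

Again one gene decides which cells are taken, and any unexamined cells sharing it go too. Trpv1 is our Ly6G, and proprioceptors may be our eosinophils. Their loss could alter rearing, and we would blame missing heat sensation. Unlike an antibody, though, Cre records past expression, so staining adults for TRPV1 won't settle this.

In mice, embryonic Trpv1 marks proprioceptors that supply back muscles and contact the median motor column. Proprioceptors differ molecularly by target, so normal legs cannot vouch for the back. For rats this is only a suspicion, but it favours the wider sampling. Cross the driver to a reporter and measure the labelled fraction of proprioceptors at each level. Then compare ablated rats with littermates for thoracic and lumbar proprioceptor counts, innervated spindles in back and calf muscle, and sensory boutons on median and lateral column motor neurons.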